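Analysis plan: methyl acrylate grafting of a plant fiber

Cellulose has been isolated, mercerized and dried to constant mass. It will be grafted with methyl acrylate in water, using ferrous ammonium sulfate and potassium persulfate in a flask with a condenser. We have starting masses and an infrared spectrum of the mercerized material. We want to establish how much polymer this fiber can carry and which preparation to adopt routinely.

The primary comparison will be between replicate portions reacted straight from dry and portions first stirred in water for 24 hours at room temperature. Drying probably closes the pores that mercerization opened. Unsoaked fiber may therefore gain almost nothing where reswollen fiber nearly doubles in mass, and screening reagents on dry material could wrongly condemn it.

All flasks will contain 0.5 g of fiber, 100 mL of water, the same equimolar dose of iron and persulfate, and 0.24 mol/L monomer. They will react for two hours at 55–65 °C in a fume hood.

After washing, 72 hours of acetone Soxhlet extraction and drying, percent grafting will be calculated as 100 × (final mass − starting mass) / starting mass. We will require stable mass on re-extraction and growth of the ester band near 1735 cm⁻¹.

Because the necessary soak is poorly established, we will lengthen it until grafting levels off. Persistently low values will prompt checks of temperature, persulfate and time. Nitrogen comes last, since excluding air is unlikely to help under a condenser.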